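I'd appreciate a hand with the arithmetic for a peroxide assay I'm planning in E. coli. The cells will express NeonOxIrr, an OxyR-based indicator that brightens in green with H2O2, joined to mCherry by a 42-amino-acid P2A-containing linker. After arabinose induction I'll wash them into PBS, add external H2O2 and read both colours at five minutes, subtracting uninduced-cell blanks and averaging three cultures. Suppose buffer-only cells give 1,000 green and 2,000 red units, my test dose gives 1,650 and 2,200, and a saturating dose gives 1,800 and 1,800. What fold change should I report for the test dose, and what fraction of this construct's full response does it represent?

I'll start with the linker. P2A skipping depends on eukaryotic ribosomes, so in E. coli I expect an intact fusion. Could the attached mCherry hinder the indicator? It might alter its range somewhat, but 42 residues is a generous tether, the sensor clearly responds, and the saturating dose calibrates this very construct. The fusion also fixes the two proteins at one to one, which helps normalisation.

Next I wonder whether red is a fair reference. Energy transfer or green bleed-through would make red climb with green, yet red is lowest when green is highest. Peroxide damage could lower it at saturation, but mCherry should tolerate an ordinary five-minute exposure, and the test dose raises it. Continued mCherry maturation in PBS should affect equally timed samples alike. Differences of 10% either way look most like variation in cell amount after washing and pipetting, which is what the ratio corrects. The uninduced blanks deal with autofluorescence.

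That leaves me with green-to-red ratios of 1,000/2,000 = 0.50 for buffer, 1,650/2,200 = 0.75 for the test dose and 1,800/1,800 = 1.00 at saturation. I would report a 1.5-fold increase against a maximum of 2.0-fold. The test dose therefore gives (0.75 − 0.50)/(1.00 − 0.50), or 50% of this construct's full response.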